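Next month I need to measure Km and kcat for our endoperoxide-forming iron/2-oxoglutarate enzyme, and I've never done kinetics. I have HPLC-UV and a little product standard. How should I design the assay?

Use a stopped assay to measure initial rates.

1. Start with 100 µL reactions in 50 mM HEPES, pH 7.5, with 1 mM 2-oxoglutarate and 1 mM ascorbate. Keep temperature and cosolvent constant, and tubes open for oxygen.
2. Try copurified iron alone first, since free Fe(II) may isomerise your product. Compare with 50 µM fresh Fe(II), and supplement only if no isomer appears. Otherwise, preload the enzyme with iron and desalt, as empty sites lower kcat.
3. Find an enzyme concentration (try 0.1 µM, well below substrate) giving linear product formation over 0.5 to 5 minutes and under 10% conversion. Check that doubling enzyme doubles the rate.
4. Run eight substrate concentrations spanning 0.2 to 5 times a pilot Km, in triplicate, with no-enzyme blanks.
5. Quench with cold acetonitrile containing EDTA and an internal standard, spin, and inject promptly.
6. Calibrate with your standard in quenched mixture.
7. Fit the Michaelis-Menten equation by nonlinear regression. Divide Vmax by enzyme concentration for kcat, reporting both constants as apparent at air saturation.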